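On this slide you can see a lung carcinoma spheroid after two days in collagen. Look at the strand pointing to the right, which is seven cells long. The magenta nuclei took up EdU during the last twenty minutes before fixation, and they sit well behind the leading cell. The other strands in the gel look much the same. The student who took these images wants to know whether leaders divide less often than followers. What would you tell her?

I would tell her that the leaders might divide more often. Cells in these strands tend to replicate at the back and then trade places forward during G2. Even 0.05 micrometers per minute, kept up for four hours, moves a cell twelve micrometers, which can change its rank. Two-color FUCCI can miss this because S and G2 look alike.

She should count G2 cells directly, as those with cytoplasmic cyclin B1 and no phospho-histone H3, and divide by the EdU count at each rank. With fixed positions and uniform phase lengths, that ratio is constant. An increase toward the tip suggests drift.

Next she should vary the pulse between 15 and 120 minutes, fixing at once. If cells drift, the newest G2 cells, which carry label, will lie near the S cells, while older, unlabeled ones gather in front.

The evidence across labs is mixed, so she must check her own spheroids. Phospho-histone H3 fractions will give her a prediction, and live counts of divisions per cell-hour at each rank will settle it.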